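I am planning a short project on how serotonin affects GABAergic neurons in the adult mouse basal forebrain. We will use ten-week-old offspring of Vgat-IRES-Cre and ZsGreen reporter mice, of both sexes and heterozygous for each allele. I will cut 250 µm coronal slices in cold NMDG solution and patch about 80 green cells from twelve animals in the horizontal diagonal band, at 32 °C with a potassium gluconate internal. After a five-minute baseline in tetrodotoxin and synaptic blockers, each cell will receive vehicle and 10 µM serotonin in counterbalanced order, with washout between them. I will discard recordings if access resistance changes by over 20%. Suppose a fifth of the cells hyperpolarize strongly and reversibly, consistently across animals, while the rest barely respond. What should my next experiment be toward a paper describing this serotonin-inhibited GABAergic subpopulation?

A strong, reversible hyperpolarization in about sixteen cells, spread across your animals, would be hard to explain as a recording artefact. Rundown does not reverse on washout, counterbalanced vehicle covers the solution change, and your access criterion limits drift in recording quality. With tetrodotoxin and synaptic blockers present, serotonin is very probably acting on the recorded cell itself. I would believe the response.

Calling those cells a GABAergic subpopulation rests entirely on their being green, though. The reporter switches on permanently once Cre has acted, so it marks cells that expressed Vgat at any time, and its brightness says little about how much they express now. That matters in the horizontal diagonal band, where GABAergic neurons are intermingled with cholinergic ones. Many basal forebrain cholinergic neurons express Vgat, during development or as adults capable of releasing both transmitters. Your cross can therefore label them while working exactly as designed, though some labs find much more of this overlap than others.

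Could they account for a fifth of your recordings? They are large, inviting cells to patch, and serotonin can hyperpolarize cholinergic neurons through 5-HT1A receptors and potassium channels. A cholinergic minority among your green cells could produce just this split, and it would recur in every animal because the labelling recurs. Your paper would then present a familiar cholinergic class as a new GABAergic subtype. Receptor pharmacology or projection tracing could yield perfectly tidy results without exposing the mistake, and firing patterns would only be suggestive.

I cannot tell from these facts whether the responders are cholinergic, but it is plausible enough that their identity should come next. Repeat the recordings with biocytin in the pipette and stain for choline acetyltransferase, matching each recovered responder and nonresponder to its recording. Because prolonged whole-cell recording can weaken staining, confirm that cholinergic cells held equally long still stain positive. If the responders are positive, the paper concerns cholinergic neurons with a history of Vgat expression. If they are convincingly negative, you have good grounds to pursue your GABAergic subpopulation.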